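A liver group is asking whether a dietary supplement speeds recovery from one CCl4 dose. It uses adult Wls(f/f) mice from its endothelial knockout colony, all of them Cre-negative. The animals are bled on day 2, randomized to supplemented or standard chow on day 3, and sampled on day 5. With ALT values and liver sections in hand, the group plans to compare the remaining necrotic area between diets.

1. When can Wls status undermine a recovery comparison?

Endothelial deletion before dosing can prevent detectable injury despite residual Cyp2e1, leaving nothing to repair. Deletion must then be moved to after CCl4.

2. Does that apply to these animals?

It does not. Without Cre, the floxed gene remains functional, so Wnt secretion and zonation are normal at dosing.

3. How should the group proceed?

It should compare necrotic area as planned, treating each mouse as one replicate and making the routine check that day 2 ALT was balanced. Smaller lesions with the supplement would support faster recovery.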